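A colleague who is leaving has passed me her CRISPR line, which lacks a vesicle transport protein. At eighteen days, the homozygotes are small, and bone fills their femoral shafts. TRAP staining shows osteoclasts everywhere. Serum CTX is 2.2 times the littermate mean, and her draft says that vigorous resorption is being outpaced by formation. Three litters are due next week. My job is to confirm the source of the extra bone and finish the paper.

The draft leans on a number that can't support it. Nearly inactive osteoclasts can coexist with CTX this high, probably because the extra surface houses so many. Dividing by TRAcP 5b won't settle things, as faulty transport could hinder TRAP release too. I need to see what the cells actually resorb.

The shafts are filled, so I'll collect spleens from about six pups per genotype before three weeks, when severe mutants may start dying. Each well of a 24-well plate gets one million splenocytes, 25 ng/ml M-CSF and 50 ng/ml RANKL, refreshed on alternate days. I'll allow seven days on mineral coating and longer on bone slices, where medium CTX will cover collagen digestion.

After stripping with 10% bleach, I'll divide each pup's resorbed area by its multinucleated TRAP-positive count from parallel wells. If osteoclasts form and the confidence interval for the mutant/wild-type ratio sits below my margin, set beforehand from wild-type scatter, the paper becomes one about failed resorption. If it straddles the margin, I'll add pups. Even if it clears the margin on bone, her formation claim still needs calcein labeling.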